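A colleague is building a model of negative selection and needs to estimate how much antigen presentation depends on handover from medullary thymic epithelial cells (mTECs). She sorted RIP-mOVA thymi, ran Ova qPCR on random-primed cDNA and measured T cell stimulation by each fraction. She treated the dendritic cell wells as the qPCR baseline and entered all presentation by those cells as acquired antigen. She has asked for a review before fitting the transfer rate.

These Ct values arise from any RNA spanning the amplicon, since random primers copy both strands and PCR makes the same product from each. In RIP-mOVA thymus, Ova signal should be expected in several antigen-presenting populations, including dendritic cells. It may be antisense, although true expression has not been excluded. RIP-OVAhi uses the same promoter yet gives signal only in mature mTECs, so the promoter cannot justify her baseline. Neither can chimeras that assign tolerance to stroma.

Her fit would count any antigen made by dendritic cells as transferred. It should wait for the following work.

She should first replace the baseline with matching nontransgenic cells and reassess every fraction, including plasmacytoid dendritic cells. Next, she should express Ova and an epithelial marker as 2^(−ΔΔCt), normalized to a reference gene and calibrated to mature mTECs. If Ova greatly exceeds the marker, stray epithelium is an unlikely source.

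The decisive step is to separate the strands, which cleaner sorting, DNase and no-RT controls cannot do. Each RNA needs one reverse transcription with the reverse primer to capture sense, one with the forward primer to capture antisense, and one with enzyme alone to reveal self-priming. Substantial self-priming calls for tagged primers. Using standard curves, she should subtract background and tabulate sense copies, S, and the fraction S/(S+A), where A is antisense copies. Because this protocol is a reasoned precaution that still needs validation, she should compare it with in situ hybridization for sense Ova alongside cell markers.

Only fractions that lack sense transcript and still stimulate T cells without added peptide belong in the transfer term. Positive fractions of unresolved strand must remain unassigned. Repeating the work in RIP-OVAhi would simplify interpretation, but a rate for its secreted antigen might not apply to a membrane protein.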